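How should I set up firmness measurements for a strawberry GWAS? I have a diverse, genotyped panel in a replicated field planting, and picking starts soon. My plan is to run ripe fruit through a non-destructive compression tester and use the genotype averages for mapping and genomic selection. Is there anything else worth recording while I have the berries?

Yes, record two hand scores and make them your main phenotypes. After the tester, have people who trained together rate skin by thumb rub and flesh by gentle squeeze, each from 1 to 9. Analyze them separately, adjusting for scorer and picking date. Compression alone can miss associations these scores find, perhaps because it lumps both tissues with size and turgor. The evidence is limited, so compare heritability and held-out prediction accuracy in your panel. Switch to the tester alone only if it matches the scores on both. Correlation between the methods is not enough.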